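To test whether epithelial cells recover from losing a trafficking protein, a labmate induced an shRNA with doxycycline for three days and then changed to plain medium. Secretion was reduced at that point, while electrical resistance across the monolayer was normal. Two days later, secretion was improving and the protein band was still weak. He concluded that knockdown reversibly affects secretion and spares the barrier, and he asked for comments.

The barrier claim rests on a measurement that may have come too early. Knockdown continued beyond the medium change, and a slowly responding function can collapse while another is already improving.

He should maintain doxycycline in parallel cultures to find when secretion and resistance each fall, then compare those delays with the entire stretch of low protein. After withdrawal, he should measure both functions and protein daily, beside equally old uninduced monolayers, until protein returns. Whether this barrier responds late is unknown, and those measurements will show whether it was spared.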